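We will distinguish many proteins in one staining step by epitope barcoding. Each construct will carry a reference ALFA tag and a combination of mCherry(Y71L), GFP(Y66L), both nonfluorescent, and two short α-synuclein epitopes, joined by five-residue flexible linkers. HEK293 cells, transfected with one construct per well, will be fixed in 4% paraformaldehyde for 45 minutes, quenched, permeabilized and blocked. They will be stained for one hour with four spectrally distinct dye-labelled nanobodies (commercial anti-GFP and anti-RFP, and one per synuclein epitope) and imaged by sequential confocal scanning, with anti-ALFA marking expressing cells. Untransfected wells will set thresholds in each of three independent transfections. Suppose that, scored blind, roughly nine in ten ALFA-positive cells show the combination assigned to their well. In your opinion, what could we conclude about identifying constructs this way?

A barcode is translated as one chain, so its epitopes stay together in the cell. The GFP and mCherry domains fold into barrels but form no working chromophore. Those mutations could conceivably weaken nanobody binding, but the substituted tyrosines lie inside the barrels, whereas the nanobodies bind the outside. Recognition would fail only with substantial misfolding, which would cause the same channel to drop out across constructs carrying that domain. Nine correct calls in ten leave little room for such a failure.

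During 45 minutes in paraformaldehyde, the chain is crosslinked in place and some of its lysines are modified. Quenching stops further reaction, and permeabilization admits the nanobodies, which are small enough to penetrate a monolayer well within an hour. Fixation or crowding between closely linked tags could hide some epitopes, but a cell is misread only if so many copies are hidden that a channel falls below threshold. That may explain some errors in weakly expressing cells, but it is evidently uncommon. The property being measured, which epitopes the chain carries, survives the procedure.

The reasonable conclusion is that one staining step identifies these constructs in roughly 90% of ALFA-positive cells, and that the nonfluorescent domains and short peptides work together as readable tags. A table of assigned against observed combinations would show whether the remaining errors cluster in particular barcodes. This accuracy applies to cells expressing one construct each. Separating several barcoded proteins that overlap within one cell would need its own demonstration.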